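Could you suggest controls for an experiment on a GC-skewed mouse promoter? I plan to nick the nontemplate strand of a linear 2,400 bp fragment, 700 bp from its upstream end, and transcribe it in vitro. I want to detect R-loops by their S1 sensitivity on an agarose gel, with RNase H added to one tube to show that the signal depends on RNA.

The usual control assumes that RNase H closes the duplex, but your nicked fragment may stay open. In nicked, T7-transcribed SNRPN DNA, removing the RNA with S1 present exposes the template and increases cleavage.

Give nicked and unnicked DNA, with and without transcription, neither enzyme, each alone and both together. Use an S1 dose that barely cuts nicked, untranscribed DNA. Look for a sharp 700 bp band and a smear somewhat below 1,700 bp in the double digest. Judge hybrid removal by loss of the S9.6 supershift, and don't reject an R-loop because cutting rises.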